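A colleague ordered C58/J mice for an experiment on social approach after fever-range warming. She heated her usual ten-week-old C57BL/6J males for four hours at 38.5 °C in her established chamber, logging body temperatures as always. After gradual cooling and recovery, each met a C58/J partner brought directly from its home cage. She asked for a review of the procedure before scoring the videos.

The C58/J mice never entered the chamber. Had they been heated, the setting would have mattered greatly: although cooler at rest, they reach 39.5 °C in air at about 33.5 °C and climb past 40 °C at hers. That is why warming a new strain calls for starting several degrees lower and stepping upward. Here, the only animals warmed were of the strain, sex and age for which her chamber was already set. Her procedure was appropriate, and she can score the videos as planned.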